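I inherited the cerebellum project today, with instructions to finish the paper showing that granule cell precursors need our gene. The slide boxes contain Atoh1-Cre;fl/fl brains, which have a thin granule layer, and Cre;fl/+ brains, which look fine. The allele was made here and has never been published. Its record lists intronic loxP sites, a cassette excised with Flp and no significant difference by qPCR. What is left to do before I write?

A floxed allele is present in every cell, and it can be nearly null before Cre ever touches it. My two groups therefore differ in having a wild-type copy anywhere, as well as in cerebellar deletion. The record cannot reassure me, since introns can govern expression and a short amplicon does not demonstrate protein. I don't know how common such failures are, so I need to look.

I'll intercross Cre-free heterozygotes, see whether about a quarter of the weanlings are fl/fl, and genotype embryos if they are scarce. Above all, I'll section Cre-negative fl/fl brains beside fl/+ and both existing genotypes at matched ages. While precursors are still present, I'll stain neighboring sections for RNA and protein, using an antibody that distinguishes paralogs. I'll also inspect other organs affected in the null.

Normal protein and layering without Cre would let me claim a lineage requirement, with a reporter to define the lineage. Partial thinning would limit my claim to the extra loss. Equal thinning would mean reporting a constitutive hypomorph and leaving the location open.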